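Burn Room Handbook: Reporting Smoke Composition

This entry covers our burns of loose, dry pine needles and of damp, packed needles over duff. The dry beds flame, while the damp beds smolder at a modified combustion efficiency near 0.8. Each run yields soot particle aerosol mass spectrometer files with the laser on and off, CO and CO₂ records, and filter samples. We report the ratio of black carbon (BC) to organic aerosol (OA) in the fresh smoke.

Count only C₁⁺–C₄⁺ as BC. In smoldering smoke, larger clusters can supply about 90% of the cluster signal, probably because the laser chars organics. Including them can overstate BC about tenfold.

1. Fit all clusters through C₂₅⁺ at high resolution. Separate C₅⁺ from the organic fragment C₂H₄O₂⁺, because both fall at m/z 60.

2. Assign the clusters at m/z 12, 24, 36 and 48 to BC in every burn. This choice matters most. The customary C₁⁺–C₅⁺ sum retains the largest source of excess, C₅⁺, and neither careful fitting nor laser-off subtraction removes carbon ions made by the laser. Constrain C₁⁺ from C₃⁺ with the calibrant's ratio, since organics also yield C₁⁺.

3. Calculate BC = (C₁ + C₂ + C₃ + C₄)/(RIE × CE), using nitrate-equivalent signals. CE is collection efficiency, and RIE is BC's relative ionization efficiency. Derive RIE from the same four ions so that calibration and sample match.

4. Divide by OA from the same laser-on periods. Laser-off OA tends to be lower and would inflate the ratio.

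5. Plot Σ(C₅–C₂₅)/Σ(C₁–C₂₅) against combustion efficiency to identify affected runs. A fraction nearing 0.9 with a strong C₅⁺ peak suggests the artifact.

6. Measure thermal-optical elemental carbon (EC) and organic carbon (OC) across your burn conditions. Quartz adsorbs vapor, so subtract the OC found on a quartz filter behind Teflon. Compare both four-ion and full-sum BC/OA with EC/(1.8 × OC), replacing 1.8 with your measured OA/OC if available. Expect both to agree reasonably for flaming beds, but only the four-ion result for smoldering beds. A single-particle soot photometer is a weaker check because its laser may also char organics.

This procedure rests on limited evidence from one instrument. It supports the ratio rather than absolute BC, and charring remains an inference. Check before applying it to materials such as fullerene-rich soot, whose large clusters are real refractory carbon.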